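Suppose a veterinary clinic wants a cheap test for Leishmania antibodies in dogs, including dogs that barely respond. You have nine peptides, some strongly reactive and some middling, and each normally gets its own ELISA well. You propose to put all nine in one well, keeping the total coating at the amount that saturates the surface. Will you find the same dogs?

You may well miss some. Signals in a shared well typically fail to add: a serum usually reads lower than on its best peptide alone, and borderline dogs can turn negative. So build the well from your strongest peptides. Experience varies from lab to lab, which means you must compare. Take about fifteen positives, including weak responders and dogs recognizing just one peptide, plus negatives. Run them mixed and separately with identical detection, giving each format its own cutoff at equal specificity. Count the dogs lost, and keep the nine wells until a mixture finds those the clinic needs.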